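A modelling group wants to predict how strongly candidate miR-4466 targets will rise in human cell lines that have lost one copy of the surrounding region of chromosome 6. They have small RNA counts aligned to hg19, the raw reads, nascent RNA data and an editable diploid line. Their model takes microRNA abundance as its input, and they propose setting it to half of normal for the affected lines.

Measure how much mature miR-4466 depends on the annotated gene before fixing that input. Delete both hairpin copies in the diploid line, confirm the edits by sequencing, and assay clones beside parental cells, with a synthetic RNA pool lacking the target as the blank.

The reason follows from how a count arises. A sequencer records a molecule's bases, and the aligner supplies an address from whatever reference it has. A genome of G bases offers about 2G positions across both strands, each matching L bases with probability 1/4^L. Chance matches thus number about 2G/4^L, or 0.09 for a human 18-mer, and biased composition can raise that. Because hg19 lacks most ribosomal DNA (rDNA), a repeat product can acquire an unrelated address. Both miR-4466 and miR-1275 have matches in transcribed rDNA.

Let A be mature output from the annotated gene and B be mature output from everywhere else. The count reflects A + B, and complete deletion leaves f = B/(A + B), estimated by the clone-to-parent ratio. Assuming equal alleles and no compensation, losing one copy leaves (A/2 + B)/(A + B) = (1 + f)/2. The proposed half is right only when f is zero.

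To identify what could contribute to B, take these steps.

1. Search a gapless assembly using the mature sequence alone.
2. Remap with multimappers and rDNA reads preserved, counting against a whole 45-kilobase repeat, the annotated gene and housekeeping controls.
3. Compare stranded PRO-cap starts and PRO-seq 3′ ends, separating loci by reads that overhang the common sequence.
4. For the transcribed spacer, where ribosomal precursor drowns run-on signal, inspect α-amanitin, rRNA-depleted NET-seq for reproducible peaks near 50 nucleotides wide with predicted hairpins.
5. Verify the boundaries in a different cell type.

Neither nascent signal nor repeat number gives f, because transcripts may never mature and many copies are silent. Findings on such RNAs vary between labs, and f could be zero. Use (1 + f)/2 provisionally, and check it against mature RNA in the affected lines before predicting target responses.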